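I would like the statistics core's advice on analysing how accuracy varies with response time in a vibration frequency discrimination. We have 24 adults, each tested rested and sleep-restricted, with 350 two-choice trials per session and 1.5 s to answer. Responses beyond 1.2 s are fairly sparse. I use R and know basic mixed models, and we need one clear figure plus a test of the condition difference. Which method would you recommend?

I recommend conditional accuracy functions, tested with a logistic mixed model.

1. Remove anticipations under about 200 ms and report timeouts separately by condition. Standardise log RT as z.

2. Using lme4 and splines, fit `glmer(correct ~ condition * ns(z, 3) + (condition + z | id), family = binomial, data = d)`. Add session order and stimulus difficulty if they vary.

3. Use a likelihood ratio test, dropping all fixed condition terms for the overall difference, or only the interaction to test shape.

4. Plot both predicted curves against RT with 95% bands, overlaying group means from five RT quantile bins per person and session. Extend the curves to 1.5 s, marked as partly extrapolated beyond 1.2 s. People can accept weaker evidence as time runs out, pushing accuracy towards chance, which the slowest bin can hide. This may not hold for your task, so check for a steep decline, near-chance endpoints and rare timeouts together.

If the curves miss the binned points, switch to penalised smooths in mgcv.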